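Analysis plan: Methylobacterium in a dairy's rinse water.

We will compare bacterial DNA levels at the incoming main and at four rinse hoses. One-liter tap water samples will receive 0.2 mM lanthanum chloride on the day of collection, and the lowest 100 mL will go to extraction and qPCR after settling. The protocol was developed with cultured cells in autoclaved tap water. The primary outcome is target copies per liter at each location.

The development water was autoclaved, but the survey water will not be, and there lanthanum alone may concentrate nothing. We will therefore dissolve sodium bicarbonate to 20 mM before adding lanthanum, since pH adjustment between 7 and 9 is no substitute.

Because supporting evidence is sparse and capture differs among species, we will first spike fresh dairy water with Methylobacterium at 0, 10 and 20 mM bicarbonate, in replicate. Efficiency is floc copies divided by floc plus supernatant copies. Near 10% indicates failure. Above 60%, we will proceed, and otherwise we will filter.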